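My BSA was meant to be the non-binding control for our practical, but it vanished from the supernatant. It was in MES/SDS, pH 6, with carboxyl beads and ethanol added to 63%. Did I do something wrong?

Your handling was probably fine, because BSA is expected to bind almost completely under those conditions. Carboxyl beads plus 63% ethanol is essentially SP3, a cleanup method in which solvent drives proteins to aggregate onto the beads. It works well in MES/SDS at pH 6, even though native BSA tolerates considerable ethanol and both the beads and SDS-coated BSA are negatively charged. It captures nearly all proteins, so swapping BSA for another protein is unlikely to help.

To confirm this, remove the liquid and heat the beads in SDS sample buffer at 95 °C for five minutes. Run equivalent fractions of input, supernatant and eluate on a gel, drying off the supernatant's ethanol first so it stays in the well. A band near 66 kDa in the eluate accounts for your BSA.

For the practical, I'd use three tubes with about 10 µg BSA each:

- Beads with ethanol provide the positive control, with BSA in the eluate.
- Beads with buffer replacing the ethanol provide the non-binding control. Without ethanol to drive aggregation, SDS-coated BSA should stay in the supernatant.
- Ethanol without beads shows whether BSA is lost through precipitation or sticking to the tube.

If the gel shows BSA still in the supernatant, suspect your original readout, particularly if it was a Bradford assay, which SDS disrupts.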